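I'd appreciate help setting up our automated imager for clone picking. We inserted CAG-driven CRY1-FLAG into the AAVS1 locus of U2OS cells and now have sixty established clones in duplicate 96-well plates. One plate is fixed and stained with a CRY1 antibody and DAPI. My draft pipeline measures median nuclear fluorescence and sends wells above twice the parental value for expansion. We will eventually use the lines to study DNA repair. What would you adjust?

Delete the twofold gate, and do not substitute a gentler one. Your stain adds endogenous and transgenic CRY1 together. Sustained CRY1 activity shuts down the native gene and reduces the PER proteins that guard CRY1 against turnover, so nuclei with strongly repressed targets can be dimmer than parental nuclei despite plentiful transgene message. This outcome is not well documented, so dimness should not become a requirement either.

Stain for FLAG instead, advance anything detectably above background, and verify full-length protein by blot. Reprobe for CRY1 to see whether the endogenous band has weakened, which your images cannot tell you.

Next, assay DBP transcripts in every FLAG-positive clone alongside parental and preferably empty-vector cells in matching plates. Compute 2^(−ΔΔCt), avoiding GAPDH and other glycolytic references. Build the expansion list from repeatable DBP reductions that exceed control well variation, supported by falling PER1 and PER2 and rising BMAL1. Leave repair readouts out of the choice.

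For dim clones, check total CRY1 mRNA for silencing and make sure FLAG does not obscure the antibody's epitope.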